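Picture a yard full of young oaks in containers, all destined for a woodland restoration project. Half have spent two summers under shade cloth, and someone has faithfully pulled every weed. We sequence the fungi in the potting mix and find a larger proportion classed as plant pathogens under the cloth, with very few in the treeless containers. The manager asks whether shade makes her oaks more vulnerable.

Ask whose pathogens those are. Weeding leaves moss, and moss parasites get the same label. Treeless containers can't settle it, because their moisture and light differ too. So divide each taxon's change in mean share by the total change, look up the hosts of the biggest contributors, and rerun the comparison without them. Show both answers. If the effect rests on a moss specialist, you have no clear evidence about oaks. If it rests on oak pathogens, pursue it. Moss is a thinly tested suspect, so examine both plants' tissues.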